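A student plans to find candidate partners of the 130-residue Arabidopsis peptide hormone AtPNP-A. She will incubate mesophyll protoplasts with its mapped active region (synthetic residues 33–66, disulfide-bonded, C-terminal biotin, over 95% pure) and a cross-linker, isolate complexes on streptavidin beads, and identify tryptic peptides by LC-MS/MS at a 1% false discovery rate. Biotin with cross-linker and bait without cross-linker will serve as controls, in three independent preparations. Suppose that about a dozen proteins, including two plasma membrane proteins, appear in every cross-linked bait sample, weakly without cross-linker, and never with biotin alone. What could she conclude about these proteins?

The first consideration is whether 34 residues can stand in for a 130-residue hormone. An arbitrary fragment might lack the structure needed for binding, but this one is the mapped active region and retains its disulfide. To mislead broadly, it would have to produce the hormone's effects through different partners from those of the whole protein, which is unlikely. Partners that bind elsewhere on AtPNP-A could be missed, but that limits the completeness of the list without discrediting the proteins recovered.

A second consideration is that a cross-linker captures neighbours as well as direct partners. Absence with biotin alone argues against bead binders and naturally biotinylated proteins. Weak recovery without cross-linker suggests that the association exists before any covalent capture, and stronger recovery with it is what would be expected of reversible complexes that partly dissociate during washing. Neither control excludes adhesion to peptides in general, so a few abundant proteins, perhaps released from broken protoplasts, could be passengers. That would matter for a claim of specific binding, but it is an ordinary limitation of a search for candidates. Likewise, the 1% false discovery rate describes confidence in the identifications and says nothing about which interactions are physiological.

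She could therefore conclude that these dozen or so proteins are reproducible candidate partners that associate, directly or within complexes, with the active region of AtPNP-A under these conditions. The two plasma membrane proteins deserve priority because a secreted hormone could reach them, especially if they have extracellular domains, although they cannot yet be called receptors. Competition with excess unlabelled peptide, compared with a scrambled version, would test specificity. Binding measurements with purified proteins and full-length hormone would test direct contact, and hormone responses in mutant plants would test function.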